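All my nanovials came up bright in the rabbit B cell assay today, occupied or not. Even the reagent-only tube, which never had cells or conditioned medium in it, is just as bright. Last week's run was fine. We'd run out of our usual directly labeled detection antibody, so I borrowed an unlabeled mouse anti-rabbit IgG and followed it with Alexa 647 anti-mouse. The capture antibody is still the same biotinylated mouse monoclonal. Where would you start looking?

Start with the Alexa 647 anti-mouse secondary, which is almost certainly binding your mouse capture antibody. Every nanovial carries that antibody, so they all light up whether or not any rabbit IgG is present. That explains both the bright reagent-only tube and why last week's directly labeled detection worked.

To confirm it, stain capture-coated nanovials with the secondary alone, alongside nanovials that have streptavidin but no capture antibody. Only the first tube should be bright. If both are, the secondary is also sticking nonspecifically, so spin out aggregates, titrate it down and block with 1% BSA.

The simplest fix is to go back to directly labeled detection. Until your usual antibody arrives, borrow a fluorescent goat or donkey anti-rabbit IgG that is cross-adsorbed against mouse IgG, and try roughly 1 to 10 µg/mL. You could also label the borrowed mouse antibody with an Alexa 647 kit, which takes a couple of hours. It needs to be free of BSA, Tris and glycine for standard amine labeling, and it must recognize a different epitope from your capture antibody.

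If the two mouse antibodies are different subclasses, such as IgG1 and IgG2a, a cross-adsorbed secondary specific for the detection antibody's subclass is another good option. Otherwise, switching to a biotinylated goat anti-rabbit capture antibody would let you keep the borrowed pair, provided the secondary doesn't recognize goat or rabbit IgG. Extra washes won't help because the binding is specific, and adding mouse serum would just soak up the secondary.

Before using more B cells, test the new combination on coated nanovials with and without purified rabbit IgG at about 1 µg/mL. You want a dark blank and a clear positive shift.

I wouldn't interpret or sort on today's Alexa 647 signal. If the cells are precious and still alive, try restaining an aliquot with a mouse-adsorbed anti-rabbit IgG in a well-separated color, as the captured antibody should still be there.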